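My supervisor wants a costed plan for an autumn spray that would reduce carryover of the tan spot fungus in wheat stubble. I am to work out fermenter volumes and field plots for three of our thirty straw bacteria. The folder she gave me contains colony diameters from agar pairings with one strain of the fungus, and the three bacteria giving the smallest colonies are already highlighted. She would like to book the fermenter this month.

Before costing anything, I must put the cocultured fungus on fresh medium and see whether it comes back. The whole budget rests on those three names, and small colonies may recover as soon as the bacteria disappear. An unhighlighted isolate might kill late, after the colony has widened.

So all thirty get paired again, on three plates for each of two fungal strains, in case killing is strain-specific. I need the fungus alone as a reference and a harmless bacterial neighbour to show ordinary competition. After recording inhibition, I will lift matching plugs from every fungal colony, steering clear of bacteria. Once reference plugs grow well, I will express each outgrowth, minus the plug, as a percentage of theirs. Repeated zeros suggest killing, unless bacteria came along too.

I will budget first for isolates that all but end regrowth of one strain and outperform the harmless neighbour against the other, subject to identity and safety checks. One place goes to a strong reversible inhibitor, because an advantage for killers is unproven and our plots can test it.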